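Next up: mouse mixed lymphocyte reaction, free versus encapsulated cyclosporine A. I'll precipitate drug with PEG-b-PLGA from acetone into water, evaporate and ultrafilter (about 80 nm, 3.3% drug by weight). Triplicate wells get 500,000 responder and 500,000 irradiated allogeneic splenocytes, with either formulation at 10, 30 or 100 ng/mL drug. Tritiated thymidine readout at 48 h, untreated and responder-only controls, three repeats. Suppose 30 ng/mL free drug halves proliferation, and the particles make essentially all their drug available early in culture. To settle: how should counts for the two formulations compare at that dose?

Cyclosporine enters T cells, binds cyclophilin and inhibits calcineurin, cutting IL-2 transcription and hence proliferation. Its effect depends on how much drug is available during early activation. Particles that give up essentially all their load early therefore provide about the same exposure as free drug.

Could the polymer add suppression of its own? At 3.3% loading, 30 ng/mL drug brings about 0.9 μg/mL polymer, and even the top dose brings only about 3 μg/mL. PEG-b-PLGA is generally well tolerated by cells at far higher concentrations, and this little cannot release enough acid to shift buffered medium. Acetone is removed by evaporation and ultrafiltration. A carrier effect large enough to matter is implausible here.

At 30 ng/mL, the two formulations should give about the same counts, each roughly half the untreated allogeneic response after subtracting responder-only background. For illustration, a net 20,000 cpm untreated would fall to about 10,000 with either. Agreement within replicate scatter would mean that the drug keeps its activity through encapsulation, with no gain in potency expected.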